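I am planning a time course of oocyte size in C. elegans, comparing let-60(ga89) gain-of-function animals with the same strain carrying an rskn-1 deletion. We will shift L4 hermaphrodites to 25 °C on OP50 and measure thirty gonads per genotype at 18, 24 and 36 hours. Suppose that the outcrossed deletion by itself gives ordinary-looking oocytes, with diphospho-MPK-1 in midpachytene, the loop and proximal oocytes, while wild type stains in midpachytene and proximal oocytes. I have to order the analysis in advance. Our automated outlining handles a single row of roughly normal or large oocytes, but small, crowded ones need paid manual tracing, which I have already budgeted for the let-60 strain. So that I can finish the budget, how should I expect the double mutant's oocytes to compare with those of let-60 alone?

What is the tempting prediction? At 25 °C, let-60(ga89) raises MPK-1 activity and produces small, crowded oocytes. The deletion extends active MPK-1 into the loop, suggesting that RSKN-1 restrains the pathway, so I might expect even smaller oocytes in the double mutant.

Does the deletion alone fit that? Only partly. It has active MPK-1 where the signal should fall as oocytes begin growing, yet its oocytes look ordinary. Outcrossing makes a background suppressor unlikely, so I need to explain why staining and size disagree.

What separates these two ways of raising the signal? The let-60 animals retain RSKN-1, while the deletion animals lack it. RSK kinases are activated by ERK and can both carry its output and feed back against it. Removing one could therefore increase diphospho-MPK-1 while interrupting its effect on size. The stain reports activation of MPK-1, not completion of the downstream response.

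Could the extra signal simply be too weak to matter? That remains possible, and adding activated Ras could then worsen the phenotype. I also note that the deletion does not give the large oocytes of reduced MPK-1 activity, so other substrates probably contribute. Still, an effector that also supplies feedback explains both observations and fits RSK biochemistry.

What do I expect, then? I expect suppression, with double mutant oocytes larger and less crowded than those of let-60 alone, approaching a normal single row despite persistent MPK-1 staining. I am moderately confident of the direction and less sure that suppression will be complete, especially at 36 hours.

What should I order? I would budget automated outlining for the double mutant and keep manual tracing for let-60 alone. Before the order becomes binding, I would inspect a few double mutant gonads at 36 hours, since residual crowding could defeat the software.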